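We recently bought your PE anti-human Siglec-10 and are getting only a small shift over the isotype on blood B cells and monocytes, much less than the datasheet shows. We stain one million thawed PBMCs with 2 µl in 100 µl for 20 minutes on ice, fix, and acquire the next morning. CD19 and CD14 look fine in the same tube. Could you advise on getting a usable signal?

The first thing to try is more antibody, with the cells acquired unfixed on the same day. Please check the recommended amount on your vial, since many test-size antibodies use 5 µl per million cells and 2 µl may be below saturation. CD19 and CD14 are abundant enough to look fine under conditions that lose a dimmer marker.

Rest the thawed cells for one to two hours in complete medium at 37°C, then add a viability dye and Fc block. Try 2, 5 and 10 µl in 100 µl for 30 minutes at 4°C in the dark. Include a PE fluorescence-minus-one control and match the isotype by concentration, because excess isotype can hide a real shift, especially on monocytes. Judge the result on live, single B cells, which have lower background.

To test fixation in the same run, acquire half of each tube immediately and fix the rest as usual. If the overnight half is weaker, use 1% methanol-free formaldehyde for 15 minutes, wash it out, and store the cells in staining buffer, cold and dark.

If both halves stay dim, compare fresh with thawed cells, ideally from two or three donors, and check which sample type the datasheet used. Expression also varies by subset, and CD16-positive monocytes are generally brighter than classical ones. Another possibility is that the cells' own sialic acids mask the epitope, which depends on the clone. You can test this with sialidase for 30 minutes at 37°C in a near-neutral buffer alongside a mock control. For a specific but persistently weak signal, unconjugated antibody followed by a biotinylated secondary and streptavidin-PE can help, with lineage antibodies added last after blocking.

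Should fresh, unfixed cells still stain poorly at the recommended amount, the vial may be at fault, particularly if it has been frozen or exposed to light. Please send us the lot number, order details and plots so we can look into a replacement.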